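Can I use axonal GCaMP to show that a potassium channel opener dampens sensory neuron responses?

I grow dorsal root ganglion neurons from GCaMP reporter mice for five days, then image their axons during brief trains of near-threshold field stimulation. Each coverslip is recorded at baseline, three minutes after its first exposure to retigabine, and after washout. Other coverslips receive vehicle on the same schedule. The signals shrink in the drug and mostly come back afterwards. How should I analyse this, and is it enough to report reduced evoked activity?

**Best answer:** Yes, an ordinary paired analysis of your axonal signals suits that claim.

Axonal calcium can become a poor guide when neurons have spent days expressing an added ion channel. With NaChBac in fly Kenyon cells, for example, it can recover while spiking stays almost absent, probably in part through local compensation. Such experiments need spike counts against injected current at the time point of interest, or cell-body imaging as a fallback.

Your neurons first met the drug three minutes before the measurement. They have had no days of altered excitability to adjust to, and each field has its own untreated baseline. Go ahead as follows.

1. Register the movies and draw axonal regions using resting fluorescence. Keep the same regions for baseline, drug and washout, including any that stop responding.
2. Subtract background from a nearby cell-free area.
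3. For each train, calculate ΔF/F = (F − F0)/F0, where F0 is the mean fluorescence just before stimulation.
4. Average ΔF/F over a fixed response window, then across trains and regions, to get one value per coverslip per condition.
5. Calculate the change from baseline for each coverslip, and compare the drug changes with the vehicle changes. This accounts for bleaching and rundown.
6. Account for coverslips that share a mouse, either by averaging within each animal or by using a mixed model. Report the effect with its confidence interval.
7. Plot washout alongside the other conditions, since recovery argues against deteriorating cells.

If the drop exceeds that in vehicle, report that acute retigabine reversibly reduces evoked activity, as measured by axonal calcium. The recordings you already have are sufficient for that.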